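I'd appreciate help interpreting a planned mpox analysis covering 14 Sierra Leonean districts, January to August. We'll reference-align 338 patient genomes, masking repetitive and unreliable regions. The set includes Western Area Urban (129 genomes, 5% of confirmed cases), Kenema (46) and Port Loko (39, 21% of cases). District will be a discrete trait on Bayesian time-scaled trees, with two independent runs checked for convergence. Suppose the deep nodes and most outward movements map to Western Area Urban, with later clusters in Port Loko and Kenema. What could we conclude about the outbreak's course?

The first thing I'd check is sampling, because discrete-trait models tend to make heavily sampled places look like sources. Western Area Urban supplies 38% of your genomes, but your percentages imply roughly 2,600 cases there against 190 in Port Loko. That is about fourteen times the cases with only three times the genomes. Relative to Port Loko, the capital is underrepresented, and case detection would have to be about fourfold poorer in Port Loko just to cancel that. Oversampling is therefore an unlikely explanation.

Alignment and masking also do more than tidy the sequences. Filling gaps with reference bases can make genomes look ancestral, while masking discards some real variation. To invent a source, though, these errors would have to track district across many genomes. With unreliable positions treated as missing, the likely cost is some resolution. Mpox accumulates only a handful of substitutions over eight months, even with APOBEC3 editing, so individual links will be less certain than the overall pattern.

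If the runs converge and the deep locations are well supported, you could conclude that Western Area Urban was the main hub of early establishment and onward spread, repeatedly seeding other districts, with later local transmission in Port Loko and Kenema. Its large caseload supports that reading. Report movement counts as approximate, and remember that introductions can precede each cluster's common ancestor. The root locates the ancestor of your sampled viruses, which need not be where mpox first entered the country or spilled over.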